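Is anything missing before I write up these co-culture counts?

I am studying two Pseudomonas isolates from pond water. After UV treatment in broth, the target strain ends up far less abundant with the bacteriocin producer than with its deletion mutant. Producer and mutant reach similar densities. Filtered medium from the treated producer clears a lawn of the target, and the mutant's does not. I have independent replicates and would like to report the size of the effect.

**Accepted answer:** You can go ahead with the counts you have. Induction falls short when a bacteriocin is made but remains in the cells, as seems to happen with syringacin M, and then you would dry the mixed culture and regrow it before counting. Your active filtrate shows that this one already reaches the medium, so that step is not needed. For each replicate, take log10(target CFU with mutant / target CFU with producer), then report the mean and confidence interval as bacteriocin-dependent suppression in UV-treated broth.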